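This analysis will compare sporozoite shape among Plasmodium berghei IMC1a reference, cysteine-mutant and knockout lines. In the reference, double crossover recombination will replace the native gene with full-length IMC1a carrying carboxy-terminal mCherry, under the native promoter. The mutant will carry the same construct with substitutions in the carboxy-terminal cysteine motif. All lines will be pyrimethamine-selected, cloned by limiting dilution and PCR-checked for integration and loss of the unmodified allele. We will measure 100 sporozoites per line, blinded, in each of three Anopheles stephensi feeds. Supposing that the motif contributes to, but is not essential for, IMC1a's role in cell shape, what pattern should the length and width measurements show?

Let's start with what our methods assume. Terminal tagging works best on proteins whose ends are dispensable, whereas we are putting mCherry beside the motif under study. If that motif needed a free carboxy terminus, as a prenylation signal does, the tag would disable it in the reference too and erase our contrast. But alveolin cysteine motifs are better explained as palmitoylation sites, which need no free end. A normally shaped reference would also show that the tag is tolerated.

Allelic replacement assumes that the mutation travels with the tag. A crossover between them could restore the cysteines and still pass our PCR checks. Here that interval is tiny compared with the upstream homology, so this should be rare, and sequencing the junction settles it.

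Finally, routine sporozoite work relies on parasites reaching the salivary glands. IMC1a knockouts form sporozoites but scarcely colonize the glands, and gland collection could favour the best-shaped mutants. We should therefore take age-matched midgut oocyst sporozoites from every line, which fits the plan as written.

With a partly functional protein supporting the cortical network, we expect a graded pattern. Reference sporozoites should be longest and most slender, knockouts shortest and widest, often with a bulge, and cysteine mutants in between. Individual measurements will overlap, and length will probably separate the lines more clearly than width, since these cells are only about a micrometre across.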